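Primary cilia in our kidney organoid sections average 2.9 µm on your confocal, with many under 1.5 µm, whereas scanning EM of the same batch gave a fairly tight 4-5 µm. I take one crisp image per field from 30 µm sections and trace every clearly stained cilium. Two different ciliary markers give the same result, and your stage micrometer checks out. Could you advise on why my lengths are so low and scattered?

The likeliest cause is taking one image per field. A confocal plane is under 1 µm thick, so tilted cilia pass out of it and look like crisp, short stubs. To check, focus up and down through ten short ones and see whether they continue.

For your next session:

- Collect z-stacks with a 60x or 63x oil objective, a pinhole of 1 Airy unit, pixels around 0.1 µm and steps of 0.2-0.3 µm. Use mountant matched to the oil to avoid distorting depth.
- Measure in 3D with CiliaQ or SNT in Fiji. Maximum projections still shorten tilted cilia.
- Exclude cilia touching the section surfaces or stack edges, since they may be cut. A basal body marker such as gamma-tubulin helps confirm the starting point.
- Aim for about 100 cilia across several organoids, and plot length against tilt. Steep ones are the least reliable because axial resolution is poorer.

If stacks are impractical, measure only cilia lying flat, refocusing to confirm that both ends are in the plane.

I'd expect most of the very short values to disappear and the mean to move towards the EM figure. If a gap remains, check that both methods sampled the same structures, since scanning EM sees only exposed surfaces and favours conspicuous cilia.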